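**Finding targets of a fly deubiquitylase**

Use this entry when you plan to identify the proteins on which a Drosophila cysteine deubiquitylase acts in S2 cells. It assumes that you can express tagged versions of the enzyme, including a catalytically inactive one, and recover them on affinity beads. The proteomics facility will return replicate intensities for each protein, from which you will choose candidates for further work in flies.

An inactive enzyme's binding partners do not necessarily include all those of the active enzyme. In human U2OS cells, overexpressed UCHL3 brings down its in vitro substrate Ku80, but the C95A mutation abolishes detectable recovery. This is known for that mutation and cell line, so treat it as something to guard against with a fly enzyme.

1. **Prepare wild-type and tag-only samples, with any mutant alongside.** A mutant-only experiment gives you no way to see partners that it has lost.

2. **Measure each bait's enrichment over the tag.** Twofold at a 5% false discovery rate is a customary starting threshold. The tag represents background, whereas the wild-type sample contains real partners.

3. **Accept proteins that qualify with either bait.** This is the decisive step. The tempting rule that substrates must accumulate on the mutant would reject anything behaving like Ku80.

4. **Check individual partners by blot when choosing a follow-up bait.** Run small pulldowns of all three constructs and match bait recovery, so that unequal bait cannot mimic a loss. If the mutant loses the partner, continue with wild type against the tag. If it recovers as much or more, use both baits. If neither beats the tag, choose another partner. The outcome applies only to that protein and gives no mechanism.

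5. **Do not choose a bait from free-ubiquitin bands alone.** UCHL3 C95A retains mono- and di-ubiquitin, but interference with Ku80 binding is only a hypothesis. An altered interface or local fold could also account for the loss.

6. **Assay ubiquitin removal directly.** Binding can occur without catalysis. Purify the ubiquitylated candidate on beads, wash in high salt, split equally, incubate with GST-tagged enzyme or GST, and blot for ubiquitin. For UCHL3 and Ku80, workable conditions are 1.53 μg of enzyme in 41 μl for 20 minutes at 30 °C. Adjust these for your pair.

Take candidates that pass this assay into flies, including those that the mutant never captured.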